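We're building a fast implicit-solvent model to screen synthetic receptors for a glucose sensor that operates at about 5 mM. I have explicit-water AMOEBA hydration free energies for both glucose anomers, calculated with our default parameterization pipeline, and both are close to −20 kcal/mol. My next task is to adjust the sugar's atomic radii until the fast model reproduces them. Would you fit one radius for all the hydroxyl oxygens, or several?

Begin with one, since two similar targets cannot support several radii. First, though, check the targets themselves. Values near −20 suggest that your pipeline cut the hydroxyl oxygen quadrupoles to 60–70%, as is customary for small alcohols. This makes glucose hydrogen-bond too weakly to water. Your radii would absorb a shortfall of around 5 kcal/mol and make the sugar look too easy to desolvate.

Look up the unscaled gas-phase quadrupoles and identify any factor applied. Undo it by dividing each affected component by that factor, with no new hydrogen scaling. Recalculate each anomer three times, then fit your radius to the new means. A mixture of 36% α and 64% β should come to roughly −26 kcal/mol.

The usual experimental figure, −25.5, is not firmly established, so also check that finite-size-corrected diffusion at 0.1 mol/kg is near 6.6 × 10⁻¹⁰ m²/s. Full quadrupoles worsen diffusion in concentrated solutions, but 5 mM is far below the roughly 0.5 mol/kg limit. Better hydration does not guarantee better binding predictions, so test receptors of known affinity before screening.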